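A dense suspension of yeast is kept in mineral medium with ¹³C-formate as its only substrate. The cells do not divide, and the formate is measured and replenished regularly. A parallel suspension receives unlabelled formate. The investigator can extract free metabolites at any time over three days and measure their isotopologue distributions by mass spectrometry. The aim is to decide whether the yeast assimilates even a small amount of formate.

**1. What would a hasty verdict based on the final day get wrong?**

It would understate assimilation and might miss it. Free pools turn over, so enrichment can peak and then decline despite refeeding. Formate yields little energy, and the cells probably starve, leaving unlabelled biomass carbon to dilute the pools. Methionine may keep its label while other metabolites lose theirs.

**2. When should the cells be collected, and how is labelling judged?**

Collect them at about 24 hours. At each feed, 5 to 12 hours apart, divide the fall in formate concentration since the last feed by elapsed time and cell density. Collect earlier if this rate falls steeply. Beginning with serine and methionine, look for a corrected M+0 fraction below the control's by more than both measurement error and replicate scatter.

**3. How far can that schedule be trusted?**

It rests on sparse evidence and may shift with the preculture. Check it by adding samples at 2 and 72 hours. The decline need not occur in growing cells, cells with another energy source, or protein-bound amino acids.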